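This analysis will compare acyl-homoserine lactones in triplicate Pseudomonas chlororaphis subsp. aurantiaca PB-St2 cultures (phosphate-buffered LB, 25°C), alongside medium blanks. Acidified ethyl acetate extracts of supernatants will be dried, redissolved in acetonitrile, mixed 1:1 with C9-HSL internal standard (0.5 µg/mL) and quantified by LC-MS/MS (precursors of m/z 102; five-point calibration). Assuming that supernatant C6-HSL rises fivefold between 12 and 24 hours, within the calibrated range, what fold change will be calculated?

Our calculated concentration follows the C6-HSL peak divided by the C9-HSL peak, so we need something that changes that ratio unequally between harvests.

Suppose the bacterium makes C9-HSL itself. That would inflate the later denominator and shrink the apparent rise. To turn fivefold into fourfold, it would have to add about a quarter of the spike, roughly 0.125 µg/mL in the extract. But this species mainly makes even-chain signals, reflecting its fatty acid precursors, and odd-chain products should be traces at most. An unspiked 24-hour extract would readily confirm that.

Now let's follow the handling. Phosphate limits alkaline ring opening, acidified ethyl acetate preserves and extracts the lactone, and acetonitrile is unreactive towards it. Our standard goes in after drying, so it cannot correct extraction losses, but similar fractional recovery at both times cancels in the fold change. The older culture will also contribute more phenazines, which could suppress ionisation. They would need to coelute with one of our two peaks in quantity, and with ordinary chromatographic separation we expect only a modest effect.

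We should therefore calculate an increase of about fivefold, even if incomplete recovery makes both absolute concentrations somewhat low.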